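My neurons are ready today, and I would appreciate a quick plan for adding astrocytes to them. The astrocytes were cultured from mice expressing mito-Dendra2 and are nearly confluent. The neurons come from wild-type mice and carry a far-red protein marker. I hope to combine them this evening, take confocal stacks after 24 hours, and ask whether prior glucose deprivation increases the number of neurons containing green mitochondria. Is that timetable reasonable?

Your timetable is fine. What decides it is how the donor mitochondria are labeled. Astrocytes loaded with MitoTracker would need roughly a day in dye-free medium, since dye escaping after the rinses can color a neuron's own mitochondria and imitate transfer. Yours make Dendra2 themselves and import it into their mitochondria. They hold no diffusible stain, so waiting would gain you nothing.

This evening, rinse and detach the astrocytes, neutralize, spin and resuspend them in your co-culture medium. Count them and add equal numbers to the deprived and control neurons. Keep some neurons from each condition without astrocytes, so that you can set the green threshold above their autofluorescence.

Tomorrow, collect stacks with identical settings across conditions. Count a neuron as positive when discrete green mitochondria fall within its far-red outline in all three planes, because astrocyte processes can lie very close to neurons. Score the images blind, use a short time-lapse to look for movement within the neuron, and compare the positive fractions across independent preparations.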